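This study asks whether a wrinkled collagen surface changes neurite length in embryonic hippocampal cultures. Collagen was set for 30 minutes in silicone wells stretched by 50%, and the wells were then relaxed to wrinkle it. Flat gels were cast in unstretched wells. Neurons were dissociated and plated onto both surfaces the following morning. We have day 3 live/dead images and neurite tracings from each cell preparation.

Relaxing a mould around set collagen can kill most neurons embedded in it over the next three days, probably because the solid network transmits stress to them. Such cultures need release at about five minutes, while the collagen is partly liquid. Our neurons arrived a day after release and never experienced that compression, so the standard analysis applies.

We will average neurite length for each surface within each preparation, subtract flat from wrinkled, and report the mean paired difference with its confidence interval. Live fractions will be reported alongside it. No recasting is needed.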